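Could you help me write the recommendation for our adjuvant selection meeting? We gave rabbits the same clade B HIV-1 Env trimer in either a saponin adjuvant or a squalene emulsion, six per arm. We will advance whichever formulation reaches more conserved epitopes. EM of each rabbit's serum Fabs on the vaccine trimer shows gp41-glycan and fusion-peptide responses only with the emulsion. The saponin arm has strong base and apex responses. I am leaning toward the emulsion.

Choosing now could discard an adjuvant that elicited the very antibodies you want. The vaccine trimer can leave conserved gp41 responses unseen, possibly because dominant antibodies obscure them or disassemble the probe. I would postpone the ranking and do this.

1. Select a related, stable, native-like trimer that neither arm received. Confirm that it conserves those sites and binds the sera in ELISA.
2. Complex all twelve Fab samples separately with each trimer, using 15 µg trimer and 0.5–1 mg Fab overnight before size exclusion. Keep particle counts similar and log disassembly.
3. Credit each rabbit with every epitope seen on either trimer. Both matter, because the new one may lose apex responses.
4. Rank the adjuvants on each probe and on the combined calls.

If the saponin arm catches up, the emulsion's lead may have been a matter of visibility and cannot justify the choice. Support for this approach is still slim, so repeat the vaccine-trimer complexes and test decisive negatives by competition binding.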